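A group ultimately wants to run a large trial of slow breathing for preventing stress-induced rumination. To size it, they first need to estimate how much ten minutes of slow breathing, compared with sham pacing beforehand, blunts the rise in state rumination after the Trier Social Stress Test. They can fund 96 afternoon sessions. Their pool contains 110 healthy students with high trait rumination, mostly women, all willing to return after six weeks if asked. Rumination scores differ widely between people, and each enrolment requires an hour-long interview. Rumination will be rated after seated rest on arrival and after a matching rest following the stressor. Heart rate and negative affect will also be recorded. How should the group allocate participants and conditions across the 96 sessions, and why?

Ninety-six sessions can hold 48 people twice or 96 people once. Wide individual differences and an hour of interviewing per person make the crossover attractive, and everyone is willing to return. It only works, though, if the second visit provokes much the same process as the first.

Ten minutes of breathing should leave no physiological trace after six weeks. Afternoon scheduling limits time-of-day variation, and menstrual phase should add noise without favouring either randomized condition. The sham is a little more troublesome, because someone who has tried both paces may guess which is the treatment.

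The stress test itself also teaches people something. They learn that the panel's coldness is scripted, that arithmetic is coming and that nothing follows from doing badly, and any debriefing confirms it. Rumination feeds on unresolved doubt about how one was judged, and six weeks will not erase that knowledge. Heart rate could rise again while the brooding afterwards shrinks.

Even the arrival rest changes. For a returning high ruminator, it becomes idle time to recall the last speech and dread the next. The rise could therefore be squeezed from both ends. Counterbalancing cancels a simple order effect, but not a treatment effect that shrinks because there is less to prevent, and that would missize the large trial.

Meanwhile, the arrival rating already captures some of the stable differences between people, which reduces the crossover's advantage. The pool is large enough, and the price is 48 extra interviews.

I would enrol 96 students for one session each, randomizing 48 to each condition, stratified by sex and trait rumination, and compare post-stressor rumination adjusted for the arrival score. Keep the panel blind to condition, and size the trial on a cautious effect estimate, since the uncertainty will be up to 0.4 standard deviations either way. I am fairly confident in this choice, although the distortion on repeat testing remains an expectation.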